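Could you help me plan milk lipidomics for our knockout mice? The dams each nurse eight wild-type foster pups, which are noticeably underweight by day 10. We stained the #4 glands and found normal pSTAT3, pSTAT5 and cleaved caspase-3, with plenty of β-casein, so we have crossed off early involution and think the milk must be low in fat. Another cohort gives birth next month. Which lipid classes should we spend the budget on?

You crossed off involution using only #4. Thoracic #3 glands can regress while #4 markers stay normal, so your pups may simply be getting less milk. Next month, bank milk, record teat use, inspect all five pairs, and collect #3 and #4 separately from every dam. Compare each position with controls for alveolar loss, increased pSTAT3 and cleaved caspase-3, and decreased pSTAT5. How often the positions disagree is unknown, so check before spending. If both are normal, proceed with broad lipid profiling. If #3 has regressed, investigate that first.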